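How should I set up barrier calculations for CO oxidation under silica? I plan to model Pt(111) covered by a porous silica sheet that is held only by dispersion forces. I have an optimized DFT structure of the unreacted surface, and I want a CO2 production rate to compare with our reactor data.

Best answer: Run nudged elastic bands twice, once fully relaxed and once with every film atom's x and y fixed at your optimized values, leaving z free. Cover likely rate-controlling steps, the bulkiest transition state, reactant entry and product escape.

Either treatment alone hides an assumption. For water formation under bilayer silica on ruthenium, pinning can add roughly 0.7 eV, so treat that sensitivity as a risk here. Solve your kinetics with each set, since even large shifts may leave CO2 production unchanged. If your conclusion changes, compute everything both ways and report both. Otherwise, keep one and report the barrier spread.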